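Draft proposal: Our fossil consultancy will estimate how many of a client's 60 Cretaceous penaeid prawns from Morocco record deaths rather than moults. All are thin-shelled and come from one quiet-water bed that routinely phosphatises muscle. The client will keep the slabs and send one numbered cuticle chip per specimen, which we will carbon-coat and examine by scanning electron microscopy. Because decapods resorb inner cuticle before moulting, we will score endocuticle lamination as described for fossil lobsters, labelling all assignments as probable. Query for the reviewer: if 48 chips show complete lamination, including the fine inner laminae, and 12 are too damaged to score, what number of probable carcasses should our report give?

Your 12 damaged chips are simply unscored, and because damage may favour thin or resorbed cuticle, you cannot assign them in proportion to the rest. Carbon coating is unlikely to create convincing laminae, and early phosphatisation can preserve very fine structure, so I would accept the lamination in the other 48 as real.

Turning that into 48 deaths requires that a moult of these prawns would look different. Lobsters have thick, heavily calcified endocuticle, in which resorption can leave a conspicuous loss. Penaeid cuticle is thin and lightly mineralised, and a shed layer could retain fine laminae that look complete when you have no reference for the original thickness. Variation across the body makes that harder to judge from one chip. With every readable chip scoring alike, you could have a bed full of carcasses or a test that cannot recognise these moults. Calling the assignments probable does not distinguish those cases.

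The bed offers more direct evidence. It routinely phosphatises muscle, which a moult does not contain, so many true carcasses should show it, particularly in the abdomen. Quiet water also favours preservation of the displaced carapace typical of moulting, although decay can mimic that and missing muscle does not prove a moult. This evidence sits on the slabs, which your plan never examines, but it can be photographed without their leaving the client.

Give no carcass number from the chips alone: report 48 with apparently complete lamination and 12 unscorable. Amend the proposal to obtain close photographs of all 60 slabs, and count specimens showing phosphatised muscle as your minimum number of carcasses. I cannot say that prawn moults do pass the lobster test, but the risk is substantial enough that I would not sign off 48 probable carcasses.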